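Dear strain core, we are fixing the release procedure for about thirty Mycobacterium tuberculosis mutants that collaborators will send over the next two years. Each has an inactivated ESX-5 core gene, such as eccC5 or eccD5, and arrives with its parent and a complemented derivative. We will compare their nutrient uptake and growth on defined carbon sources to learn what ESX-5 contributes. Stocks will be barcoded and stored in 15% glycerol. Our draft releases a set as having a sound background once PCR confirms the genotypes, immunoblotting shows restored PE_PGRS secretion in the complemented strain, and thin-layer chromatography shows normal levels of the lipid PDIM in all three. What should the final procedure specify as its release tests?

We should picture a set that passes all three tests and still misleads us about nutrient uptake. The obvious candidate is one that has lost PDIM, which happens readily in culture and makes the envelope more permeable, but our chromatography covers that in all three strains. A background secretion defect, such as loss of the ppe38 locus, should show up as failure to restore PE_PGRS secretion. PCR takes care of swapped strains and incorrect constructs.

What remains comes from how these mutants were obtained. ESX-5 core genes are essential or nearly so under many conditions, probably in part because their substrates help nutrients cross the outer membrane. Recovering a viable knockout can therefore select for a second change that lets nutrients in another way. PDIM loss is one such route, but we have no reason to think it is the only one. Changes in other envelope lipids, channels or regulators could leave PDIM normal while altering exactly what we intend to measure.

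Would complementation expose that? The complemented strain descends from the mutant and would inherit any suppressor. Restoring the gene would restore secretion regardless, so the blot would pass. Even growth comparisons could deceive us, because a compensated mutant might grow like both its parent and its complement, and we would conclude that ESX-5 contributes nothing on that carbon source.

What if we sequenced a set and found three changes in poorly understood genes? We still would not know whether its envelope leaked. Since the possible causes are many and the consequence is shared, we should measure the consequence. Ampicillin must cross the outer membrane to act, so with clavulanate blocking the beta-lactamase, sensitivity gives a proxy for permeability. The complement then becomes informative: it has the gene back, so any excess sensitivity over the parent points to its background.

Argument cannot tell us how often this happens. Leakiness despite normal PDIM has been found experimentally in such mutants, though the evidence is slight and its cause unidentified. There is no established cutoff, so we must judge against replicate scatter.

We should keep the three tests and require ampicillin/clavulanate sensitivity testing of parent, mutant and complement together, in triplicate. A set whose complement remains hypersensitive probably has a background defect and should not be released as sound, whatever its PDIM. Include a known leaky strain to show that the dose discriminates, and settle borderline results by ethidium bromide uptake.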